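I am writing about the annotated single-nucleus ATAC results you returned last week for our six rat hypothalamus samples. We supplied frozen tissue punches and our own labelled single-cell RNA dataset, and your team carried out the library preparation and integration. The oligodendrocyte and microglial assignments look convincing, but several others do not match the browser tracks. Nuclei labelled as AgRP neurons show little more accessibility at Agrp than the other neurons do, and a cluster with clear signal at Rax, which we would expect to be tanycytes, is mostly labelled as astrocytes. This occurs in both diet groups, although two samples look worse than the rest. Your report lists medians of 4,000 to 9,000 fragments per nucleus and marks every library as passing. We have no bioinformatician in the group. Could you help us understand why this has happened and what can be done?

The likeliest explanation is that our label transfer misassigned these nuclei, which passing library checks would not reveal. Related cell types are easily confused, and tanycytes can be labelled as astrocytes if they are scarce or absent in the RNA reference. Lower depth or differences in punch position could explain the two worse samples.

We will check your reference for both populations and compare quality across samples. We will then cluster the ATAC data independently, check Rax, Col23a1, Agrp and Npy, and send revised labels with browser tracks, using a fuller reference if needed. Unresolved neurons will receive a broader label.

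Please send us the two sample names and any dissection notes, and pause diet comparisons involving neurons, astrocytes or tanycytes. New tissue is unlikely to be needed.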